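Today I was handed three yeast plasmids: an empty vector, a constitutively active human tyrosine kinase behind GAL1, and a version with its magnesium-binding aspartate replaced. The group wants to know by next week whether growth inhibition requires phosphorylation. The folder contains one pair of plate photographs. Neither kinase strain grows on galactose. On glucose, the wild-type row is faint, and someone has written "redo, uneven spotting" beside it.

I doubt that the faint row is an accident. GAL1 leaks on glucose, and each kinase molecule can modify many targets. After induction, even a badly impaired mutant might phosphorylate enough to stop growth. If I scored only galactose, I could wrongly declare catalysis irrelevant.

I will treat glucose as my low-dose experiment. I need fresh transformants, and I should note whether wild-type colonies are small or scarce. Precultures stay in selective glucose, because raffinose could favor suppressors.

I will set independent cultures to OD600 1.0, dilute fivefold, and spot 4 µL on both sugars for three to five days at 30°C. Matched densities and replicates must vouch for loading. If wild type trails mutant and vector by k spots on glucose, I have a roughly 5^k-fold defect supporting catalytic dependence, even with both galactose rows empty.

I also need a blot after brief induction to show that the mutant is made. Residual activity is still my guess, since abundant protein could hurt in other ways. I will add a second active-site mutation and look for restored galactose growth at comparable protein levels.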